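How much of a signal belongs to the thing it is named after? In NMR spectra of fecal extracts, sharp metabolite peaks may stand on a raised baseline, probably due to residual large molecules. The area assigned to each metabolite includes that pedestal, and faint peaks are inflated most.

In flow cytometry, the channel labelled for green fluorescent protein also receives light from the drug trans-Ned 19. As the dose increases, more cells lacking the protein are scored positive. Both instruments report a total, of which the unwanted share differs between samples.

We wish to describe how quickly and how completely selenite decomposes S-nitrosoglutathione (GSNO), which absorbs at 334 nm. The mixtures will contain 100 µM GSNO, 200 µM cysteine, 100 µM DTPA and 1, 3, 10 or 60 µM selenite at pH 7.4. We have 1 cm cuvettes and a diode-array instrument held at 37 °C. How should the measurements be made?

A weak signal is to be compared across treatments that may bring their own backgrounds, and any such background will be booked as analyte. GSNO, absorbing only about 0.09, resembles the faint NMR peak. Selenite resembles the drug, although it interferes indirectly, through secondary products formed with thiol. A product absorbance of 0.04 would make total decomposition look like 55%, and the fastest doses could appear the weakest.

From about 10 µM selenite upward, GSNO can vanish within roughly five minutes, only for absorbance to rise again and level off. Subtracting A500 leaves interference behind. Dose-matched controls rescue the cytometry, but a GSNO-free blank cannot safely be subtracted here, since GSNO may change product formation.

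Take spectra every 30 seconds for half an hour. Obtain speed from the half-time of the falling phase alone. Obtain extent from the lowest A334 − A500, calling it a lower bound if a rise follows, and verify that the 334 nm band disappears.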